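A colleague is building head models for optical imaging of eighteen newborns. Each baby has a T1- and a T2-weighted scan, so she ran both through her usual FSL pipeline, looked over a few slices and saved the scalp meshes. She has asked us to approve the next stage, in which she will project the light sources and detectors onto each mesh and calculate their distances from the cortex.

Rebuild the scalps first, because a local surface error misplaces any sensor above it. In newborns, giving FSL Betsurf T2 alongside T1 can nearly double mean error and more than double the 95th percentile. Threshold T1 instead, maximising w0 × w1 × (m0 − m1)², where w and m are each side's voxel fraction and mean intensity. Fill the mask in three planes and take its boundary. Expect average accuracy like T1-only Betsurf, with much smaller extremes. Evidence is limited, so check both against a few manual tracings before placing sensors.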